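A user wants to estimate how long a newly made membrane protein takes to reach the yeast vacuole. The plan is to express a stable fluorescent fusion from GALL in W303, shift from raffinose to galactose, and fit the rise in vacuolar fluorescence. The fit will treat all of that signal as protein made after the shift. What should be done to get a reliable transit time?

Move the fusion to a single integrated copy of full-length GAL1. GALL is roughly 50 times weaker after induction but leakier in raffinose, so older protein can already be in the vacuole or on its way, making transport seem too fast.

Store the strain on glucose and use raffinose only before the shift. Vet any alternative promoter with a stable reporter in that raffinose medium, against reporter-free cells. Because GAL1 starts after a longer lag, measure transit from the fusion's first appearance in the cell, and fit the data from that strain.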